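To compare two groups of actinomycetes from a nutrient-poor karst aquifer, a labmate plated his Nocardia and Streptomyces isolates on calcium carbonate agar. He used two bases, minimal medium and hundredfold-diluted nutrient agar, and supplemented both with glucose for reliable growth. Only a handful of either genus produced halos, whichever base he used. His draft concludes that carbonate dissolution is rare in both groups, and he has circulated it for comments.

Calling the trait rare could mistake an effect of the recipe for a property of the bacteria. The two bases appear to confirm each other, but both contained glucose. In cave Streptomyces, sugar favours clearing on dilute nutrient agar yet can inhibit it on minimal agar, so both plates can give low counts while most dissolvers go unseen. The missing condition is minimal agar with no added sugar. The effect is not established for Nocardia or for this aquifer, so he needs to test it as follows.

1. Make the principal plates without sugar. Each litre takes 10 g agar, 2 g CaCO₃, 0.5 g K₂HPO₄, 0.5 g L-asparagine, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O.
2. Pour a matching set that differs only in containing 5 g/l glucose, as some isolates may clear only when given sugar.
3. Keep the 1:100 nutrient agar if capacity permits, using 2.5 g/l CaCO₃ with and without 2 g/l glucose. Sacrifice its sugar-free version first, since ammonia released from amino acids probably prevents halos there.
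4. Inoculate every medium with every isolate. Hold them at 28°C for four weeks with sterile plates alongside, then assess growth and halos independently.
5. For each genus, tabulate the positive fraction by medium and the fraction positive anywhere, which is a lower bound. Compare how many isolates clear solely in the absence of glucose with how many clear solely in its presence. The genera may differ.

The revised draft should specify the nitrogen source, because ammonium use can produce acid in its own right. Isolates that never form halos should be listed as showing no detectable dissolution on the stated media. Even a much higher count would demonstrate only what the organisms can do in culture, leaving their activity in the aquifer unresolved.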